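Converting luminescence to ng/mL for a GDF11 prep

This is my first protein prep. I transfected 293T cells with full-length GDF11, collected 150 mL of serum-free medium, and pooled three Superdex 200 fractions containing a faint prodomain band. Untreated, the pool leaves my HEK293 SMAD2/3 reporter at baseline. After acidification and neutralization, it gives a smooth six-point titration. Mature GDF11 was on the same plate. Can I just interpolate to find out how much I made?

That could give you too high a number. A sizing column leaves host proteins in the pool, and acid can make some of that material signal. Anything latent would give both your quiet baseline and your smooth titration. Your faint band makes this more pressing, because background matters more when expression is low. You need the portion that a selective antagonist removes.

1. Collect 150 mL of medium from empty-vector cells. Purify it identically, pooling the same three fractions and matching the concentration factor.
2. Bring your pool, this mock and buffer alone to pH 2.5 for one hour, then neutralize. Save untreated portions of each.
3. Test them all at non-saturating dilutions, with and without 100 nM GASP1. It blocks GDF11 and GDF8, whereas follistatin and receptor kinase inhibitors act too broadly. Verify that it shuts off a comparable dose of mature GDF11.
4. Turn every response into a concentration before subtracting, since the curve is nonlinear. Your answer is (ng/mL without GASP1 − ng/mL with GASP1) × dilution factor. Keep using the GDF11 standard, because GDF8 can be several times less potent in these cells.
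5. The subtraction assumes that activities add. Check that different dilutions give the same answer and that you recover a known spike of standard from activated mock.
6. Compare what survives GASP1 with the activated mock. They should be close. An active mock with inactive buffer implicates material from the medium. If most of your signal survives, clean up the prep before quantifying.
7. Transfect reporter cells with the tolloid protease TLL2 and add unacidified complex the next day. Include mock, GASP1 and no-TLL2 wells. This confirms the ligand without acid, although the efficiency may differ.

Report GASP1-sensitive activity in mature GDF11 equivalents. It is not the mass released, because active ligand may stay bound to prodomain. Evidence on the background is thin, and latent TGFβ is only a plausible source, so measure it in every prep.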